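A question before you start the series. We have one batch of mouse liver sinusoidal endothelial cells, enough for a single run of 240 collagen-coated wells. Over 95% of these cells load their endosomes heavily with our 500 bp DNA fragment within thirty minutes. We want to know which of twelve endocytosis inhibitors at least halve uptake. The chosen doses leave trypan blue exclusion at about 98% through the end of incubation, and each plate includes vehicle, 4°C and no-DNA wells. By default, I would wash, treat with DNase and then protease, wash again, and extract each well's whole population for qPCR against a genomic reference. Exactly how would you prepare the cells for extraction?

I need the qPCR to report internalized fragment per cell, well enough to see a twofold drop, and I have no cells to spare. My first concern is that dying cells can soak up DNA without endocytosis. But only about 2% are permeable, and a membrane that admits a 500 bp fragment should also admit DNase. Against more than 95% heavily loaded cells, each dead cell would have to retain about five times a live cell's load just to contribute a tenth of the vehicle signal. Sorting for viability would cost material and gain me little.

Fragment stuck to collagen or the cell surface could also mask inhibition. DNase removes what is exposed, protease releases what proteins shelter, and the 4°C wells measure the remainder. The DNase could itself destroy both target and reference if it survived until lysis, but it is followed by protease, a wash and denaturing extraction, so the order is right.

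The protease will also lift cells off the collagen. The genomic reference corrects for random loss, but aspirating the last wash could discard most of a well, so that wash has to be by centrifugation. These cells also degrade cargo quickly, which makes any long, warm digestion an unintended chase. Brief, equally timed treatments and comparison with vehicle on the same plate should keep that from creating a twofold difference.

I see little risk of the default miscalling a hit, so I would go ahead with it. I would stop uptake with ice-cold washes, digest briefly with DNase I in buffer containing magnesium and calcium, then add protease until the cells release. I would collect each well's entire contents, pellet and wash the cells in cold PBS with EDTA, and lyse the whole pellet straight away for extraction.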